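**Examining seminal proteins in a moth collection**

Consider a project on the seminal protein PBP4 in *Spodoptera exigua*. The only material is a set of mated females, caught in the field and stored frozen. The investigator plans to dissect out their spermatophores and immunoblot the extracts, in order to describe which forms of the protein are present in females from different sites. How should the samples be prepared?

A spermatophore recovered from a female has formed against her tissues and secretions, so its contents can reflect both sexes. This matters when the question is whether processing needs her continued presence. With live laboratory *S. exigua*, one then removes the female five minutes into copulation and collects the spermatophore the male completes outside her. PBP4 is still cleaved in it, probably by a male protease.

Here the females are already mated and frozen. Their spermatophores are inside them, and there is no mating to interrupt. Dissection is the correct procedure, and it suits a question about the forms of a protein present in females.

Thaw each specimen on ice, open the abdomen and lift out the bursa copulatrix. Free the spermatophores from the surrounding tissue, and record their number and the collection site. Keep them cold, extract all samples identically and immunoblot comparable amounts. Cleavage progresses with time, and the time since mating is unknown for these specimens, so report the bands as the forms present at sampling. Proceed with the dissections as planned.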